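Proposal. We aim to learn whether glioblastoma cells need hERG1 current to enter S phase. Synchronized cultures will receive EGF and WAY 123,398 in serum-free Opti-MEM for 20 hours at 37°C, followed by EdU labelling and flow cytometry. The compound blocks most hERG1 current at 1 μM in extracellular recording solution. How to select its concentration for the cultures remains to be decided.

Review. Your only guide to dosing comes from a solution that the experiment will not use. Inhibitors can be less active in other mixtures, conceivably through binding or instability, so a negative result may reflect failed inhibition. Opti-MEM weakens this compound within minutes, without any serum. Normal EdU labelling at 1 μM could therefore conceal a real requirement for the current.

Please add a calibration in the actual medium, EGF included. Incubate concentrations spanning 1 to 40 μM for 15 minutes without cells and for 20 hours with them. Measure block under voltage clamp against fresh saline solutions and drug-free medium. Select a series reaching strong block at 20 hours, and confirm any arrest with a second blocker. State that unchanged S-phase entry will count against hERG1 only where strong block in medium has been demonstrated.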